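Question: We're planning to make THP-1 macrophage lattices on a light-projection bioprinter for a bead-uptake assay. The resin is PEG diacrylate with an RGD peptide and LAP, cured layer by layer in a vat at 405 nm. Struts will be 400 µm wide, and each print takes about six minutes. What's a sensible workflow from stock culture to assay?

Best answer: Nozzle shear is the first thing most people bring up about printing cells, but a vat printer has no nozzle.

You do still have a fabrication step that exposes cells to reactive chemistry, and a choice about how mature they are at the time. Whether such a step is safe depends on the cells as well as the settings, and one line can respond differently before and after differentiation.

In cast PEG thiol-ene gels, THP-1 cells can survive badly if they have already become macrophages on plastic, even though monocytes handle the same cure. Radicals are thought to be involved, and your printer generates them too. Printing finished macrophages might therefore give low bead uptake simply because many are dead. Treat this as a possibility to test, since the cast-gel results are mixed between labs and your resin is different.

Start by printing untreated monocytes. Rinse away uncured resin, give the lattices 200 nM PMA in RPMI with 10% serum for 72 hours, and wash at least twice; micron-sized beads can't enter this gel, so check whether enough cells are exposed at the strut surfaces to assay, and if not, switch to a degradable resin and release the cells before adding beads. In the first run, also print a few lattices with pre-differentiated cells, and compare live/dead stacks on days 1, 3 and 7. Collagenase won't dissolve plain PEG diacrylate, and antibodies penetrate it poorly, so check differentiation by measuring CD11b and CD68 transcripts in homogenized lattices, against lattices that received no PMA.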